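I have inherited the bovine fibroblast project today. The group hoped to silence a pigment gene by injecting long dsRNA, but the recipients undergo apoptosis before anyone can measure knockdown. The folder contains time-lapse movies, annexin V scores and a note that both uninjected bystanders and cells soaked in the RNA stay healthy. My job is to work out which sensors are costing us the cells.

PKR is my first suspect, but healthy bystanders cannot clear the recipients' own endosomes. In HeLa, endosomal TRIF signalling becomes deadly once PKR drains cFLIP and frees caspase 8, so harmless soaking proves little. Bovine TLR3 and cFLIP levels may differ, so I must check. I'll time deaths after injection with PKR, TRIF or both deleted, and with acidification inhibited. Above all, I'll try soaking and inducible PKR activation apart and together. If the pair leaves a smaller surviving fraction than the two individual fractions multiplied, I'll suspect cooperation.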